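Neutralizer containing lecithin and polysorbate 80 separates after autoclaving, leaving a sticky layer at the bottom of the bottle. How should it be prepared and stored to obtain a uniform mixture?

The sticky layer is most likely polysorbate 80 that came out of solution above its cloud point in the autoclave, taking lecithin with it. This is usually reversible. Remove the bottle once it is safe to handle, swirl it while still warm, at roughly 50 to 60 °C, and repeat every few minutes as it cools. Easier still, autoclave it with a stir bar inside and stir gently down to room temperature. Your existing batch may recover with the same warming and stirring.

For a fresh batch, disperse the lecithin thoroughly first. A common recipe uses 30 g polysorbate 80 and 3 g lecithin per litre. Weigh the polysorbate straight into the beaker, warm it to about 50 to 60 °C, and work in the lecithin until no granules remain. Gradually add warm water or diluent with stirring, then add the other ingredients, adjust to your specified pH (usually about 7) and make up to volume. Autoclave at 121 °C for 15 minutes in bottles no more than two thirds full, and mix during cooling. A uniform haze is normal, but lumps or an oily layer are not.

Store it tightly capped in the dark at 2 to 8 °C, with a month as a reasonable starting shelf life until you have verified longer. Bring it to room temperature and invert gently before use. Only dispense aliquots once it is uniform, or they will differ in strength.

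If it still separates, try fresh, deoiled soy lecithin and check the proportions, since you generally want around seven to ten times as much polysorbate as lecithin. High salt also encourages separation, so check the buffer strength. Commercial Dey-Engley or Letheen broth is a convenient fallback if it suits your disinfectant. After any change in formulation, confirm both that it neutralizes your product and that it is not toxic to your test organism.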